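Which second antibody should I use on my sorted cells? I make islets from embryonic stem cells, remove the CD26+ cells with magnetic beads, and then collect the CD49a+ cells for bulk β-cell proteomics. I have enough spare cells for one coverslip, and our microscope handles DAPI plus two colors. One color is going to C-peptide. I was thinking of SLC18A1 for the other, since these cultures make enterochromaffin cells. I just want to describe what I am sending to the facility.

Give the second color to somatostatin. δ cells can come through CD49a capture alongside β cells and may be most of your non-β cells. SLC18A1 would leave them unnamed, so you could mistake their proteins for β-cell proteins.

Seed thinly so that neighbors don't look double-positive, and count several hundred DAPI+ cells. Report the share with only C-peptide as estimated β purity and the share with only somatostatin as δ carryover, keeping double-positives separate. Not every lab sees this carryover, so let your own coverslip decide.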